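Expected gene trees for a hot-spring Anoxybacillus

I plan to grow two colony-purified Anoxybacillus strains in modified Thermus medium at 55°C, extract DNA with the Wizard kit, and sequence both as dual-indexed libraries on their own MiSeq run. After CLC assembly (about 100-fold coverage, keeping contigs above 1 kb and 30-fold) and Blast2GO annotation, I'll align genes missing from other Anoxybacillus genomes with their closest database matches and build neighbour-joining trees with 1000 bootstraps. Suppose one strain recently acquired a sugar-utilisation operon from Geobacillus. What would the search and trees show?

Let's start with what this approach needs. Best matches and gene trees detect transfer most easily in pure isolates with distant, well-sampled donors. We have purified isolates and plenty of Geobacillus genomes, but Geobacillus is a close relative of Anoxybacillus. An ancestral operon lost from other Anoxybacillus could therefore also return Geobacillus as its best match.

Would that confuse us here? An inherited copy should be about as divergent as ordinary genes shared by the two genera, and should branch outside the Geobacillus sequences. A recent acquisition should be much more similar and usually fall among them. The genera have diverged enough for several full-length genes to show that difference, and neighbour joining copes well with such short distances. We can use nucleotide alignments if the proteins are nearly identical.

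Could foreign DNA introduced during sequencing imitate the operon? It would need to reach 30-fold coverage, nearly a third of the host's depth. Carryover and index misassignment typically contribute roughly a percent or less, and we have dual indexes on a dedicated run. Trace chromosomal contamination should fall far below our filter.

So we expect the search to return a run of adjacent sugar-utilisation genes in one strain, with Geobacillus top hits at unusually high identity. The trees should place those genes within Geobacillus, or beside the closest sampled donor, generally with strong bootstrap support, although short genes may resolve poorly. Housekeeping genes from the same strain should still group with Anoxybacillus. Finding the operon at normal depth, joined to Anoxybacillus flanking sequence and perhaps with higher GC content, would complete the picture of a recent transfer.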